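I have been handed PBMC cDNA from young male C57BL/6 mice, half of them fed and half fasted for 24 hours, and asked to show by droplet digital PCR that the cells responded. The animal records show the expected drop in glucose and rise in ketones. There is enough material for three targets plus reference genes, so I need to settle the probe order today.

My instinct is to order the PPARα targets used in human PBMCs, but they would mislead me. In these mice, Cpt1a and Slc25a20 should show no clear rise, and Plin2 should fall. Counting droplets won't change that biology. Falling insulin represses the SREBP-1 pathway, so I'll order Srebf1, Insig1 and Scd1. I'll normalize their copies to the references, divide fasted by fed, and look for group ratios below one for all three. Findings vary between laboratories, so I'll first check those directions on spare fed and fasted samples.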